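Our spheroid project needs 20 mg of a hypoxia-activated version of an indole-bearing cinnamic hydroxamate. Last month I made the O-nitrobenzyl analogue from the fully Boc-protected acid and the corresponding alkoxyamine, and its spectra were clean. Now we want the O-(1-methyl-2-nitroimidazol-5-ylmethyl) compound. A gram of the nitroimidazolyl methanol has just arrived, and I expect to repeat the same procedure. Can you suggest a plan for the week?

Change routes for this analogue, because the alkoxyamine you would need is unstable, and using it cold or fresh may not help. Turn your alcohol into the chloride, treating it as a potent alkylator. Separately, prepare the Boc-protected hydroxamic acid using carbonyldiimidazole, then hydroxylamine hydrochloride. Give it 20 minutes with sodium hydride in dry DMF at −5 °C before adding the chloride, piloting with 1.0–1.1 equivalents of each. Eighteen hours at ambient temperature should deliver roughly 70–85% of the oxygen-linked product, ready for deprotection. Because this mixture risks thermal runaway, stay small and never heat it.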